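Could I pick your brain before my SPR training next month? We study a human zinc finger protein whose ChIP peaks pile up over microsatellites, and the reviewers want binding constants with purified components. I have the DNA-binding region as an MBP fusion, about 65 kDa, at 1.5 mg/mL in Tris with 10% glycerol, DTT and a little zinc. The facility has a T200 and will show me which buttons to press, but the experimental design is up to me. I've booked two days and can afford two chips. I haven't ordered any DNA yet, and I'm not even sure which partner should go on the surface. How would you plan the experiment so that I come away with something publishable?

Put biotinylated DNA on a Series S SA chip and flow the protein. Order roughly 30 bp duplexes with unique flanks: a minimal repeat site, a longer repeat (one copy may bind poorly) and a scrambled control of matched composition. Leave flow cell 1 blank and capture equal amounts, 20 to 50 RU, on each of the others.

Beforehand, confirm binding by gel shift, also testing each strand alone, since some repeat binders prefer one. Gel filter the protein into HEPES pH 7.4, 150 mM NaCl, 0.5 mM TCEP, 10 µM zinc and 0.05% Tween 20, without EDTA.

On day one, scout 1 nM to 1 µM at 50 µL/min, trying 1 M NaCl for regeneration. On day two, run triplicate series spanning tenfold either side of the Kd, with buffer blanks and MBP alone. Keep the second chip spare or, if either strand shifts, use it for both strands and a single-stranded scramble.

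Longer repeats bind several proteins, so report those Kd values as apparent. If regeneration fails, use single-cycle kinetics.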